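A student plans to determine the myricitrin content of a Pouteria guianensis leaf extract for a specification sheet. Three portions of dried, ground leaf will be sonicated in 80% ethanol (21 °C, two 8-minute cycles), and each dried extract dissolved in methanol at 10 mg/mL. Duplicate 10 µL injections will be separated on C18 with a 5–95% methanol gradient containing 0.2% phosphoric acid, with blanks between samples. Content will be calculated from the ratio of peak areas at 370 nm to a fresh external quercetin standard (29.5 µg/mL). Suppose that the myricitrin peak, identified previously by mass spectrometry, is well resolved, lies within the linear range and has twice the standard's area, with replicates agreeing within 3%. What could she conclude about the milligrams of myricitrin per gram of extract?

I get the arithmetic easily enough: twice the standard's area corresponds to 59 µg/mL, and dividing by 10 mg/mL gives 5.9 mg per gram of extract. But that is a mass of myricitrin only if both compounds give the same area per microgram at 370 nm, and I see two reasons why they won't.

First, myricitrin carries a rhamnose that adds mass without absorbing there. Its molecular weight is about 464, against 302 for quercetin, so even identical molar responses would make the true content 1.54 times higher, or about 9.1 mg/g. Second, glycosylation at the 3-position moves the long-wavelength absorption maximum to around 350 nm and tends to weaken it. At 370 nm she is measuring quercetin near its maximum and myricitrin on its falling slope, where I would roughly estimate half to three quarters of quercetin's molar response.

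These errors run in the same direction and together amount to roughly two- to threefold, far beyond the 3% scatter. Good resolution, linearity and confirmed identity cannot reveal or correct that bias, because every replicate shares it.

I would therefore let her report only 5.9 mg of quercetin equivalents per gram of extract for the myricitrin peak, measured at 370 nm. The actual myricitrin content is very likely higher, perhaps 12–18 mg/g, but that estimate is too rough for a specification sheet. To state it as myricitrin, she needs to calibrate with an authentic standard of known purity, or measure its response factor against quercetin under these same HPLC conditions.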